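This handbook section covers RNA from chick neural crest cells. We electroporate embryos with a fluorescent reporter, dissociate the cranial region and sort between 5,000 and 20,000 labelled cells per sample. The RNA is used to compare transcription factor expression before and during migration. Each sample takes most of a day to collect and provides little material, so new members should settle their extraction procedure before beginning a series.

Most people reach for a kit containing DNase and consider genomic DNA dealt with. With RNAqueous Micro, however, DNA can persist through the supplied digest and even a second one, raising apparent expression.

1. Use RNeasy Plus Micro, because its gDNA Eliminator column is generally sufficient for so few cells.
2. Sort into at least an equal volume of lysis buffer, which protects RNA and avoids pelleting losses.
3. First extract about five trial samples with the column and five without. Our default has only modest support, from zebrafish, and needs confirming in chick.
4. Give half of each eluate Heat&Run DNase, to learn whether digestion adds anything.
5. Test 2 ng by qPCR without reverse transcriptase, including template-free wells. Assay a genomic reference gene amplicon and the CR1 repeat, because a multicopy target exposes DNA that a single gene overlooks.
6. Estimate the surviving fraction for each target as 2^(Cq untreated − Cq treated).
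7. Accept weak CR1 amplification alone, as it indicates traces. Digest and recheck whenever the reference gene amplifies as well.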